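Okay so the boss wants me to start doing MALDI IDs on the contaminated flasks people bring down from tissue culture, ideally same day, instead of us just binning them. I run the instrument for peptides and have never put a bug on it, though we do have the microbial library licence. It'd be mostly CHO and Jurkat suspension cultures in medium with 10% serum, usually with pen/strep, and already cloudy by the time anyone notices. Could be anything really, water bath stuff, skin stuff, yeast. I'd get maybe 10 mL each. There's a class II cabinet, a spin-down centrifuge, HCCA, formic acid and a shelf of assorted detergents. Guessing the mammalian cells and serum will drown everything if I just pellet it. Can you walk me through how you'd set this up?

I'd remove the mammalian cells with a slow spin, then wash and extract the microbes. Cloudy flasks usually hold enough for an ID within an hour or two.

Work in the cabinet with sealed buckets, ideally away from clean tissue culture. Check a drop under the microscope and streak blood agar, plus Sabouraud for yeast, as your fallback. Spin 10 mL at 100 to 200 g for 5 minutes, then spin the supernatant at 3,000 to 4,000 g for 15 minutes. Wash twice in 1 mL sterile water, pelleting at 13,000 g for 2 minutes.

Yeast and clumps settle with the mammalian cells. For those, pellet everything, resuspend in 1 mL of 0.1% saponin for 5 minutes, then spin and wash as above.

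Resuspend in 300 µL water, add 900 µL ethanol, spin and dry the pellet. Mix with 20 µL of 70% formic acid, then 20 µL acetonitrile, and spin. Dry 1 µL spots in triplicate and overlay with 1 µL HCCA (10 mg/mL in 50% acetonitrile, 2.5% TFA).

Use linear positive mode, 2 to 20 kDa, with the vendor's bacterial calibrant. On a Biotyper, 2.0 supports species and 1.7 genus. Run known E. coli and an uninfected culture first as controls. Mixtures and moulds often need the plates, and mycoplasma needs PCR.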